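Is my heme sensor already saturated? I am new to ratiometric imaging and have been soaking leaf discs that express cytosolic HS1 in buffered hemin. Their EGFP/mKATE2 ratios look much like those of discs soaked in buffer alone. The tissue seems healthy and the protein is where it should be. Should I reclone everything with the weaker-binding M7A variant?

Test your existing construct with 5-aminolevulinic acid (ALA) and gabaculine before you clone anything. Cells turn ALA into heme internally, while gabaculine cuts off their ALA supply. Your flat result cannot establish saturation, because surfactant-free hemin may never reach the cytosol in useful amounts. Poor entry is the likely explanation, though it is unproven.

Use 0, 0.5, 1 and 2 mM ALA in 20 mM Tris (pH 7.4), keeping the discs dark for roughly 24 hours. Separately, use 0, 125, 250 and 500 µM gabaculine for 24 hours, going higher if necessary. Match leaf ages, then compare summed EGFP over summed mKATE2 with the zero dose.

A good sensor reads lower with ALA, since extra heme quenches EGFP, and higher with gabaculine. Its resting ratio should not track expression level. The test also suits plastids and mitochondria, but nuclear ratios hardly budge. Don't assume M7A is better, as HS1 often responds more clearly.

Not every lab sees the same thing, so repeat your soak beside the ALA series to find out how your leaves behave.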